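An immunologist would naturally assume that a negative control stays negative. Yet the antigen-presenting protein MR1, loaded with a compound called 6-FP, leaves T cells quiet when stuck to a plate and can stimulate them when supplied at high doses to dendritic cells. Nobody knows why. Wells without reagent reveal the activity.

Behavioral researchers place similar trust in mice that receive brain illumination but lack the light-sensitive protein. When light continues through the delay and test of a maze task, even these animals can lose their preference for novelty, possibly through distraction, leaving no deficit to detect. In both fields, the control is itself an intervention that can imitate the treatment.

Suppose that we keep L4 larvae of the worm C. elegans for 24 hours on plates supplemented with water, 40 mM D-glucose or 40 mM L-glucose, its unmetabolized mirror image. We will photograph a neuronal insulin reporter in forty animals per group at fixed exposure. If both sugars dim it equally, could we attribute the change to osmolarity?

L-glucose, like the loaded protein and the illuminated mouse, is trusted because one route of action has been removed. Others remain: it is as chemically reactive as ordinary glucose. In fact, both forms lower this signal at 40 mM, while the sugar alcohol sorbitol does not. The osmotic reading would discard a real glucose response.

An untreated group exposes the trouble in the first two cases, but water cannot say why L-glucose acts. Keep L-glucose to test metabolism, and include 40 mM sorbitol from the start to test osmolarity. Compare each glucose directly with it. Three similar effects point to osmolarity, whereas effects confined to the glucoses favor glucose itself. Without sorbitol, report the cause as unresolved.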